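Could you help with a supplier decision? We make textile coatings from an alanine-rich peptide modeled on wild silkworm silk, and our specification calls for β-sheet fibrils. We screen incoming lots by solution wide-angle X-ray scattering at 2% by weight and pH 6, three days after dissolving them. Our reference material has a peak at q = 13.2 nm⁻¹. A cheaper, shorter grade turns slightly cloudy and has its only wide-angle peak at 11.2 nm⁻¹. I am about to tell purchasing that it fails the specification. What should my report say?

A quick rejection could label a β-sheet material as having no β-sheets. Reflections depend on the whole lattice, and strands that pack obliquely can stay about 4.8 Å apart without producing that peak. Alanine-rich sheets can also stack much more closely than the familiar 8–12 Å, so your new peak may come from the very structure you want.

1. Convert the positions with d = 2π/q. The reference gives 4.8 Å and the cheaper grade gives 5.6 Å. Record this as a packing difference.

2. Let infrared spectroscopy decide the secondary structure, as this matters most. Remove any trifluoroacetate, which absorbs in the amide I region, and measure both grades in D₂O. Match the scattering samples in concentration, acidity, counterion and age, because assemblies can reorganize over days. If the counterion changes, repeat the scattering. A strong, narrow band near 1620 cm⁻¹ supports β-sheets, even alongside a disordered component near 1650 cm⁻¹.

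3. Check for fibrils by cryo-electron microscopy and small-angle scattering. A grade that fails to assemble should show no β-sheet band, no fibrils and very little scattering.

4. Fit the small-angle curves with an elliptical cylinder model and compare cross-sectional areas, πab, where a and b are the semiaxes. A larger area, bundling, phase separation or a sharp small-angle peak would support altered packing. Cloudiness alone is only a hint.

5. If both the band and fibrils are present, report differently packed β-sheet fibrils, which meet your structural requirement. If the band is absent, consider other conformations, since a 5.6 Å peak cannot prove β-structure.

Until then, tell purchasing that the pattern indicates different packing, possibly reflects sheet stacking, and does not exclude β-sheets. Keep the stacking assignment tentative even afterward. The evidence comes from few peptide families, and testing it in your material would take diffraction from aligned samples.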